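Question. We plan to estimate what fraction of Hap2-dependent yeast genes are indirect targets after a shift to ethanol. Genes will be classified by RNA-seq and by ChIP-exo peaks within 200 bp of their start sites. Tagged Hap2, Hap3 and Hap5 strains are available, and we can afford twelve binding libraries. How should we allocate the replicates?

Model answer. Every proposed binding library passes through the same capture step, and replication cannot reveal what that step consistently loses. Mill invoices and farmer interviews can similarly agree on medicated feed use while both omit purchases from veterinarians.

Here the omissions are about a third of occupied sites, often near start sites, possibly because crosslinking or antibodies are hindered there. Twelve ChIP libraries would give a precise overestimate of indirect regulation.

One sensible allocation is three for ChIP and nine for deep UV footprinting: three each from wild-type cells, naked DNA and deletion cells. Use good public ChIP data to recover further peaks. Count dependent genes with proximal motifs but no peaks as candidates until footprinted, reserving "likely indirect" for those with neither motif nor peak.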